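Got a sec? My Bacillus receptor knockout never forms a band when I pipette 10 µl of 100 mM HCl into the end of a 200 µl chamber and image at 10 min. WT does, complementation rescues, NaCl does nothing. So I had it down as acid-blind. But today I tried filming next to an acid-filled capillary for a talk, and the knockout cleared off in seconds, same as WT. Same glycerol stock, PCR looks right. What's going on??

Both results are probably right, and I'd trust the movie and drop "acid-blind". Your dose is about 5 mM HCl once mixed, enough to acidify the whole chamber in weak buffer. A band at 10 minutes can therefore depend on how cells swim and adapt in acidified medium as well as on gradient sensing. Rescue and NaCl can't separate those, since neither separates gradient from background pH.

That's my first suspect, but it needs checking. Add the same dose to 200 µl of fresh and spent medium and measure pH. Film the chamber from the moment of addition, with a pH indicator in a parallel run, and check that cells still swim at 10 minutes.

Alternatively, you've lost the alkaline response. A band usually needs cells pushed in from both sides, and B. subtilis has opposing pH responses handled by different receptors. Look for a retreating front with no band behind it. To test each direction, offer a pH 7 capillary (10 to 50 mM phosphate) to cells in 1 mM phosphate at pH 8, then at pH 6. Run WT, knockout and complement, each with a control capillary of the same strength at the background pH. Failure only from pH 8 points to the alkaline side.

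Lost sensitivity is also possible, since remaining receptors may detect only the steep capillary gradient. Dilute the HCl in threefold steps and see whether the knockout stops responding first. Less likely, the clearing is just outflow or acid stopping the cells. Check for active turning, and repeat with a buffer-filled capillary, killed cells and a motile, nonchemotactic mutant.

To assign receptors, use a source too small to shift bulk pH, such as a microinjection needle delivering about 0.4 pl/min of 25 to 100 mM HCl into 270 µl. Film from 5 seconds before insertion to 30 seconds after, at least three movies per strain. Include combined knockouts, because redundant receptors can cover for yours.

For now, say the receptor is required for band formation after bulk acid addition, and its role in gradient sensing is unresolved.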